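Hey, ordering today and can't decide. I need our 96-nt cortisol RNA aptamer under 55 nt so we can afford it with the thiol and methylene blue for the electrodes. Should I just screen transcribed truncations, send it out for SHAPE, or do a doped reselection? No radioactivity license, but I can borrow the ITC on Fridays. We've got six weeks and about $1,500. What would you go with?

I'd screen transcribed truncations by ITC. SHAPE would still leave you testing truncations, and doped reselection would probably exhaust your six weeks.

1. Today, fold the sequence in RNAfold and order T7 templates for the parent and eight to ten variants. Remove primer regions separately and together, shorten stems and cap peripheral arms with stable tetraloops. Include cuts that remove whole hairpins, since a leftover strand may mispair with the binding core. Allow roughly $600 with transcription reagents.
2. In week one, transcribe, purify and refold in your sensor buffer with magnesium, then confirm that the parent binds.
3. In weeks two and three, run four or five variants each Friday. Test the shortest even if longer ones fail, as a deeper cut may restore binding. Start with 20 µM RNA and 200 µM cortisol, and include a cortisol-into-buffer blank. Match any DMSO or ethanol exactly, since a mismatch can swamp the binding heat.
4. By the end of week three, order the best binder under 55 nt, allowing two to three weeks for synthesis.

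Get the modified RNA quote today, because it could exceed your remaining $900. If so, hybridize a transcribed aptamer with a short extension to a DNA anchor carrying the modifications, though that geometry needs testing.

Include a variant or two with a weakened closing stem, since the electrode needs a conformational change and the tightest binder may barely signal. I'd use SHAPE only if every short variant fails, and save reselection for a core that binds too weakly.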